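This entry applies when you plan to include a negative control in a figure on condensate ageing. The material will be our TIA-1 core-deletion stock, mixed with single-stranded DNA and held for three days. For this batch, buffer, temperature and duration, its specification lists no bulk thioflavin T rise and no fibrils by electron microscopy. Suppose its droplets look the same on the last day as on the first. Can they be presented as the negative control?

Unchanged droplets cannot by themselves exclude amyloid, since full-length TIA-1 condensates with DNA look steady while the sample forms fibrils. This stock, however, has been checked independently under matching conditions.

1. Follow the specified conditions and duration, because the fibril checks apply to those.
2. Photograph fresh and aged droplets at fixed, non-saturating settings, so that the panels are comparable.
3. Accept some dye staining, because these droplets glow without detectable fibrils.
4. Present them as the negative control and cite the specification, because fibrils were sought and not found.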